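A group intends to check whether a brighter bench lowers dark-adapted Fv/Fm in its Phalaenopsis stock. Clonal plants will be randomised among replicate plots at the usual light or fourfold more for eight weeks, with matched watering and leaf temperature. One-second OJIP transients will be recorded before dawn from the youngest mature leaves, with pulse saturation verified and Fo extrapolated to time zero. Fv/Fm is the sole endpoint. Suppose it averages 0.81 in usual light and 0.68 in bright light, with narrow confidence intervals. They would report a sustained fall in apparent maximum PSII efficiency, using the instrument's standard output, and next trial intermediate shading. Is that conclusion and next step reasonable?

The usual interpretation of Fv/Fm was built largely on thin C3 leaves, where darkness reopens PSII centres and relaxes rapid quenching, and a strong pulse then closes them all. Phalaenopsis has thick leaves and CAM metabolism, so it matters whether both ends of that measurement still hold.

A thick leaf could be difficult to saturate, understating Fm, but saturation has been verified. Extrapolating Fo to time zero limits inflation by the early fluorescence rise. The signal mainly represents chloroplasts near the measured surface, which would matter for an estimate of whole-leaf photosynthesis, but none is being offered. The control value of 0.81 also suggests that the protocol behaves normally in this material.

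CAM changes the leaf's metabolic state through the day, and some reduction of the plastoquinone pool in darkness is possible. That would complicate interpretation of the intermediate J and I steps, but Fv/Fm uses only the extremes of the transient. Some contribution to Fo cannot be excluded, although both groups are sampled in the same phase and the word apparent allows for it. A full night of darkness removes rapidly reversible quenching as an explanation. What remains could reflect damage, sustained photoprotection or both, and the proposed wording does not choose between them. Sustained here reasonably means that the depression persists overnight after eight weeks of treatment.

Clonal material and randomised, replicated plots make genotype and position unlikely explanations, while matched watering and leaf temperature address the drought and heat that often accompany a brighter bench. A fall of 0.13 with narrow intervals is large, and it is physiologically plausible for a shade-adapted orchid given four times its usual light. Separating the possible mechanisms would take further work without altering the practical question of how much light the stock tolerates before the ratio falls.

The conclusion is reasonable as worded. The group should report it from the standard output and proceed to the intermediate shading trial.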